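Dear colleague,

Whatever normally confines a molecule's action can be swamped if we supply enough of it. Organoid researchers meet this with a light-activated enzyme that makes the messenger cAMP. Placed in cilia, it alters cell fate, and placed in the cytosol, it is meant to be a negative control. Under prolonged stimulation both versions work, possibly because cAMP overruns the boundary. The control has become a treatment. Keep that in mind as we turn to your plan.

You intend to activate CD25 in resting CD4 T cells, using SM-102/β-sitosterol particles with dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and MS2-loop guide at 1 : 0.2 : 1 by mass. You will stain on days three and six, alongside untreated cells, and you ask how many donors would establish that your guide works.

Before counting donors, notice that you too rely on a generously supplied activity staying where you put it. The guide should confine MPH as the cilium confines cAMP. But excess MPH can activate a promoter with no targeting guide, perhaps because the loops cannot hold it all. Your share looks modest, yet it is about 30 times the recommended starting proportion. Comparison with untreated cells could flatter the guide, and extra donors would only make that error more precise.

Spend your first cells on the ratio, starting near 0.8 : 0.00625 : 1. Using separate particles, give 100,000 cells 80 ng dCas9-VP64 and 100 ng guide, with MPH ranging from 100 to 0.1 ng, and none. Pair every dose with a scrambled MS2-loop guide. Adopt the lowest that nearly maximises targeting minus scrambled while keeping background near untreated. Repeat that condition in a few donors, and calculate your sample size from the paired difference and its spread.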